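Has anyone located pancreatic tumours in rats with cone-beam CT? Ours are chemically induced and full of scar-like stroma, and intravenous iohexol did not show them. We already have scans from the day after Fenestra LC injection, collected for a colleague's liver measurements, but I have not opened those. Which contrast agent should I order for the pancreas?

Open your colleague's scans before ordering anything. In KPC mice, that liver agent seeps into spontaneous pancreatic tumours despite heavy stroma and no early enhancement. They look patchy at 24 hours, matching liver in places, and can still be seen on day six. Iohexol disappears too quickly to test for such accumulation. Search for an unevenly bright lump anatomically distinct from liver and spleen, and keep its darker portions in your outline. The mouse evidence is slim and rats need their own validation, so check against ultrasound and scan an excised tumour beside reference organs.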